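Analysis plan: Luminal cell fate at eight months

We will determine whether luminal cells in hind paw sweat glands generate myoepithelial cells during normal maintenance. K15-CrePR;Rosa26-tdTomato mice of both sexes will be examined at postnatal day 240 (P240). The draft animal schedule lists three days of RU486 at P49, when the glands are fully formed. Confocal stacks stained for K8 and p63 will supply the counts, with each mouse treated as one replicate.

The P49 dose falls at an age when K15-CrePR marks both coil layers. Approaching half of the cells with an active K15 promoter may then be basal, although their share of recombined cells could differ. Directly labeled myoepithelial cells could survive to P240 and imitate bipotency, and trimming the pulse is unlikely to prevent this.

We will therefore induce daily at P5–P9 with a piloted pup dose and chase to P240 without redosing.

The outcome for each mouse is the number of tdTomato-positive myoepithelial cells divided by all tdTomato-positive coil cells. The chase will continue only if P22 littermates give values near zero and show substantially more luminal labeling than vehicle controls. Failure will prompt a reduced early dose or validation of another driver.

At P240, coil, duct and epidermis will be tallied separately. Evidence for a fate change must exceed both P22 contamination and leak in separately housed, age-matched vehicle litters.

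Support for this window is uneven across laboratories. A P49-induced pilot with the same reporter will test whether it holds in our mice.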